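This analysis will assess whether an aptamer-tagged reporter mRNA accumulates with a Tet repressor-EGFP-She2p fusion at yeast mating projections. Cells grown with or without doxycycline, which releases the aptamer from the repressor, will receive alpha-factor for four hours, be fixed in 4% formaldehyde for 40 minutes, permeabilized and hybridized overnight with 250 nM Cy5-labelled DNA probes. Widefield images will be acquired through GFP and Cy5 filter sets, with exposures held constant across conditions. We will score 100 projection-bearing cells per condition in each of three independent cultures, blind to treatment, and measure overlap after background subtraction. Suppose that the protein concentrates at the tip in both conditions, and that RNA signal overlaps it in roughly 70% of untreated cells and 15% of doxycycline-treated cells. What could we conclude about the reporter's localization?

I'll follow the RNA from transcription onward. It can bind the fusion and travel to the tip, remain free in the cytoplasm, or decay. Could doxycycline simply leave less of it to detect? Releasing the repressor might alter stability, but turning 70% into 15% that way would require a substantial loss of signal. Doxycycline has little general effect on yeast at usual doses, so I think redistribution is likelier, and whole-cell Cy5 intensity in the same images would show the difference.

During fixation, permeabilization and hybridization, some RNA will wash out or remain inaccessible, and some probe will stick nonspecifically. Both samples have the same protein-rich tips and the same processing, so these effects might shift the percentages but should hardly create a 55-point gap.

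At the camera, could EGFP masquerade as Cy5? Their spectra are far apart, and standard filters separate them well. More decisively, the protein stays at the tip with doxycycline, so leakage would produce overlap there too. Cy5 leaking into the green channel likewise can't explain a green focus that persists after the RNA signal disperses. Leakage and chance overlap might contribute to the residual 15%, but not the contrast.

I'd conclude that the reporter accumulates with the fusion at mating projections in a doxycycline-sensitive way, as expected if aptamer binding to the repressor recruits it while the protein localizes independently. The percentages describe cells showing overlap, rather than the fraction of RNA localized, and fixed images don't distinguish transport from capture at the tip.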